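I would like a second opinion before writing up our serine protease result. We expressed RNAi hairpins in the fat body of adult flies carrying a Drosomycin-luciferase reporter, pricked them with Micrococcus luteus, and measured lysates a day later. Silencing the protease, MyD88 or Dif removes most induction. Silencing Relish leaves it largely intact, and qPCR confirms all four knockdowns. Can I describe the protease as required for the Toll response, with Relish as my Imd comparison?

Data like yours arise when recognition of bacterial peptidoglycan leads to Spätzle cleavage, and Toll signals through MyD88 and Dif to induce Drosomycin. Removing a necessary component anywhere along that route lowers the reporter.

Relish becomes a poor comparison in Spätzle-stimulated S2 cells, where the Drosomycin promoter can require it together with Dorsal, independently of upstream Imd components. Reports on that are mixed, so you would need to check it in your own stock if you moved into culture. Your measurements come from adults, where Dif is the main Toll effector, and your controls behave accordingly. The conventional interpretation applies.

Keep Relish as the Imd comparison and finish the analysis as usual. Normalise luminescence to total protein, express each genotype as a percentage of challenged driver-only controls, and show unchallenged flies alongside them. Confirm the protease phenotype with an independent hairpin, and measure endogenous Drosomycin and other Toll targets, since one reporter may not represent them all. You can then state that the protease is needed for a normal Toll response to this challenge.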